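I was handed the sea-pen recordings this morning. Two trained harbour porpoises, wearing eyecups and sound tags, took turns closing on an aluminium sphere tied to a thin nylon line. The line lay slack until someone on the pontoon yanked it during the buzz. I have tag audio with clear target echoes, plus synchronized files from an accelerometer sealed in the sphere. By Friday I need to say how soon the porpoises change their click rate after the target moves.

My biggest decision is what counts as moving. The accelerometer onset is tempting, but the nylon must tighten and swing the tie point round before the sphere leaves, and that barely changes the echo. I could add about 100 ms to a latency of similar size. Integrating won't rescue it, because tilting mixes gravity into the signal. I'll take zero from the echoes.

First, I'll bandpass the audio at 100–250 kHz, take the Hilbert envelope, and cut a segment after each click. Each becomes a decibel column at its click time, as wide as its inter-click interval, with range = sound speed × echo delay / 2.

Next, I'll keep trials where the sphere outran the porpoise, which approaches at around 1 m/s, leaving a sharp V. Gradual or hidden turns get rejected. The apex is time zero. Picking by hand should get me within about 10 ms, and with buzz clicks roughly 2.5 ms apart, I needn't agonize over the exact one.

The accelerometer then gives me pull strength. I'll remove gravity and calculate the root mean square over the 500 ms after the first transient. Hard pulls tend to bring large responses sooner, so I'll say my answer applies to fast escapes.

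For the response, I'll calculate the proportion of interval changes that are positive in 50 ms bins within 500 ms of zero. Chance comes from 1,000 random trial pairings, applying one trial's delay from buzz start to zero to the other's buzz. The first bin after zero that exceeds chance is the latency.

Finally, I'll measure our accelerometer's actual lead and confirm that echo strength and slope hardly change during it, since I am only inferring that the porpoises miss this motion. The apex marks matched speeds, so it follows the first translation and can understate latency. If the retained turns look rounded, or responses appear at or before zero, I'll also report latency from the first slope change.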